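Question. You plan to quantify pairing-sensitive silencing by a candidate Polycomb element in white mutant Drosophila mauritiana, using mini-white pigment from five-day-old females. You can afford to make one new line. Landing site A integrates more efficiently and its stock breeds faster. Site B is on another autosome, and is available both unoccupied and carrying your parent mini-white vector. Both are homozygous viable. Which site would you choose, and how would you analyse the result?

Model answer. The choice turns on whether the reference for the measurement will be observed or merely supposed. A supposed reference biases the estimate while leaving the data looking sound. For example, a voltage dye calibrated with exaggerated values for a cell's sodium and chloride permeabilities gives a smooth curve, yet understates every voltage change.

At A, I would have to suppose that an unsilenced homozygote has twice the heterozygote's pigment. In melanogaster, the reporter alone exceeds this severalfold at some sites, through an unknown mechanism. That is grounds for suspicion in mauritiana, though not proof. If A's true rise were sixfold, an element that cut it to twofold would wrongly appear to do nothing.

I would choose B, where the parent vector reveals the baseline, so that a simple doubling cannot hide silencing. I would assay heterozygotes and homozygotes of both lines, matched for age and sex, with 30 to 50 heads per extraction. The score is (test heterozygote/test homozygote) divided by (parent heterozygote/parent homozygote), with uncertainty carried from all four values. A score near 1 would mean little or no pairing-sensitive silencing at B, and a score clearly above 1 would indicate that it occurs.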